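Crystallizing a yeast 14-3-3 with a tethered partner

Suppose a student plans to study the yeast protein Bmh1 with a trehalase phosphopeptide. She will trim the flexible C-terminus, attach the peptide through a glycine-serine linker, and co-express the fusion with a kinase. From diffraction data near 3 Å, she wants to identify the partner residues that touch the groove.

Maps of tethered complexes show whichever segment occupies the groove in the crystal, and at modest resolution different segments can look alike. In 14-3-3σ fusions made with PKA, the linker can bind a neighboring dimer backwards, placing an apparently phosphorylated serine in the pocket. The evidence is sparse and does not cover yeast proteins, so the student should check her own assignment before copying a familiar complex.

She begins with a map calculated without peptide and includes symmetry-related molecules. Taking each groove in turn, she traces from the conserved C-terminal tryptophan, designated zero. The alpha carbon of residue n can be no farther than 3.8 × n Å from that of the tryptophan. Long separations therefore eliminate early residues, whereas short ones remain compatible with a looping tail.

In poor density, each candidate is refined identically in both directions and judged by omit maps. Since her construct is still being designed, she can cheaply replace linker serines with glycine or alanine at unchanged spacing. She then lists contacts wherever the trehalase motif traces forwards.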